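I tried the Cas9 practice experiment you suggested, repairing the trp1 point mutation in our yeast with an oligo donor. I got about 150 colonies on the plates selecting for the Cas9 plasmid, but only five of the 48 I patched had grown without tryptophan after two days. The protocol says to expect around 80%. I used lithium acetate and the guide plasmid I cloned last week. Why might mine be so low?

Most likely your new guide plasmid isn't cutting well. Cutting kills most unedited cells, so empty vector or a wrong guide lets them through. Sequence the insert and check that it matches your strain's mutant allele, beside a PAM.

Next, suspect the donor. It should restore the codon, destroy the PAM or guide match to prevent recutting, and have about 40 bases of homology on each side, with the cut within roughly 10 bases of the mutation. Use 0.5 to 1 nmol.

To distinguish these, transform equal amounts of guideless vector, guide plasmid alone, and guide plus donor. Similar counts on the first two mean poor cutting, so try another clone or guide. Strong killing with little rescue implicates the donor. Meanwhile, restreak and sequence your five, which are probably real edits.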